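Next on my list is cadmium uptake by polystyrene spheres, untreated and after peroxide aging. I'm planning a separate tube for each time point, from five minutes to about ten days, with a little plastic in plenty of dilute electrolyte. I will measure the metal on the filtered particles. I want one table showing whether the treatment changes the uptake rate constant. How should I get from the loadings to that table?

The obvious move is to fit q = qe[1 − exp(−kt)] and tabulate two values of k. But cadmium often enters polystyrene in a burst followed by a crawl. That equation blends them, giving a k commonly twice, and sometimes ten times, the fitted slow-phase value. It could even reverse my aging effect.

I need a plateau first, so I'll prepare spare tubes in case ten days is too short, and keep depletion under 10%.

My table will then have two more columns of k. One comes from q = qe − (qe − q0)exp(−kt), with q0 floating and the (0,0) row removed, since leaving that row in would retain most of a large gap. The other comes from integrating dq/dt = r0·exp(−t/τ) + k(qe − q)[1 − exp(−t/τ)] from zero, fitting the initial rate r0 and relaxation time τ too. I'll do this even if q0 looks negligible, then compare residuals and restart from different guesses.

If neither refit changes k much or fits clearly better, the simple values stay. Otherwise I'll list the phases separately, and claim only an aging effect whose direction survives both refits.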